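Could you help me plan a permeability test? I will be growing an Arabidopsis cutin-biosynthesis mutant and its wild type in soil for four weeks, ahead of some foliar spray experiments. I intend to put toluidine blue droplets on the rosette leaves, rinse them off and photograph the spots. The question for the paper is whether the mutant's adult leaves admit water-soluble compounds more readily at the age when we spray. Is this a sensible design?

Go ahead and stain the rosette leaves as you propose. The choice of stage becomes a problem when someone uses tissue from after germination to judge the barrier inside the seed. A cutin-biosynthesis mutant of Arabidopsis can leak as an etiolated seedling while its fully expanded, immature embryos stain much like wild type, so that kind of claim calls for dissected embryos. Your claim concerns four-week-old leaves, and those are exactly what you will be testing.

Grow both genotypes together with their positions mixed, under the same light and humidity. Choose leaves of matching position and expansion, and avoid any with wounds or forceps marks, since damage lets dye in. Place equal droplets of 0.05% (w/v) toluidine blue on the surface that will receive the spray. Use a pilot to choose an exposure that leaves wild type essentially unstained, and keep it fixed.

Rinse gently, photograph under constant lighting and score without knowing the genotype, treating each plant as a replicate. Report any extra staining as increased permeability of adult leaves, and proceed to your spray experiments.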